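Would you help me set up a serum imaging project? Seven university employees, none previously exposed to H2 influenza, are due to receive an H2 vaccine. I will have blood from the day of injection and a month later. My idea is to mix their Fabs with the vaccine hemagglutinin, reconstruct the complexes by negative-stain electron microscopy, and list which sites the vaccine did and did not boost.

Add H1 hemagglutinin, which nearly all adults have encountered, and map both bleeds on H1 and H2 in separate tubes. After H2 vaccination, human serum Fabs can show up at a new site on H1 while remaining invisible there on H2. That finding rests on a single epitope in a single person, but it makes an H2-only list unsafe. Compare the bleeds within each protein, and test any new H1-only site for a rise by quantitative competition on H1. Prepare four complexes per employee, and label sites missing from H2 "undetected" instead of "not boosted."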